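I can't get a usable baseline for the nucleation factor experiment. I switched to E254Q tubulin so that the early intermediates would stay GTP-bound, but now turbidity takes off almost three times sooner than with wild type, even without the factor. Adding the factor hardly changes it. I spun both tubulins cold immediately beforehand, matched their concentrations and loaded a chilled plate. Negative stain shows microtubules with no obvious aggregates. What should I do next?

E254Q itself nucleates and elongates too readily, beyond the effect of retaining GTP, probably leaving your factor little to accelerate. Your cold spin and stain argue against aggregates.

Switch to 20% E254Q with 80% E254N, which stays GTP-bound but nucleates much like wild type. That ratio is for human α1B/βIII, so tune it to wild-type seeded growth speed in your buffer, then check nucleation separately. Until you have E254N, lower the E254Q concentration.

1. Run a twofold dilution series without factor, down to about 0.25 µM. Choose a point with a reproducible lag of 10 to 20 minutes.
2. Titrate the factor there, alongside storage buffer and factor-only controls. Compare times to a fixed, low turbidity, and include a seeded well to show that faster assembly is detectable.
3. Run wild type at a concentration giving a similar lag.

If an effect appears on dilution, the assay was simply saturated. If only wild type responds, the factor may protect intermediates that hydrolysis destabilizes, or bind the mutants poorly, which a binding assay would help distinguish. If nothing responds, check the factor's activity.

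Should turbidity become too faint, count microtubules at fixed times by TIRF or after spinning fixed samples onto coverslips. Counting also separates nucleation from elongation. Check how quickly your chilled plate warms, too, because a lag of a few minutes may be mostly warming time.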